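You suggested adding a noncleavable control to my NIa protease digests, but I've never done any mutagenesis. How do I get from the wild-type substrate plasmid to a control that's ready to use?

Change the conserved glutamine just before the cut (P1) to alanine by whole-plasmid PCR. Allow about two weeks to reach tested protein.

For plum pox or turnip mosaic NIa, first count back to P5. If it's valine, change both P2 and P1 to alanine. These enzymes favor valine at P4 and a small residue after the cut, so the single mutant may still be cleaved, probably one residue upstream, just before the new alanine.

The Q5 site-directed mutagenesis kit is an easy start. Enter your plasmid and change into NEBaseChanger for back-to-back primers and an annealing temperature. Use 1 to 10 ng template, 0.5 µM of each primer and 25 cycles, extending for 30 seconds per kb. Check for a full-length band, then use the kit's enzyme mix to circularize the product and destroy the template, and transform.

Miniprep three or four colonies and get whole-plasmid sequencing. If they're all wild type, repeat with less template. If the PCR fails, try an annealing gradient, or order the mutant from a synthesis company.

Express and purify it exactly like wild type, and freeze small aliquots. Digest both side by side, with and without NIa, using your highest enzyme dose and longest incubation. The control is ready when wild type is cut and the mutant gives no fragments. If some cutting remains, also try changing the residue just after the cut to proline, and retest.

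Before ordering primers, check for a second NIa site, especially a TEV site after the purification tag, since TEV protease is itself an NIa.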